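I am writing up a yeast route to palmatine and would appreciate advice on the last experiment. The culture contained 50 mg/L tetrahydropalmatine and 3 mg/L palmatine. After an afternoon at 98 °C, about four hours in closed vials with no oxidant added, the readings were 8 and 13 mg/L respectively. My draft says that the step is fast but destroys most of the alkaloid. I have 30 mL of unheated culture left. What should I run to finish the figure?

Use that culture for a two-day time course, because your data do not yet show destruction. Tetrahydropalmatine leaves its peak as soon as oxidation begins, whereas palmatine appears only after four electrons have been removed. Roughly 32 mg/L is unaccounted for, and much of it may still convert. By hour 36, you could have about fourfold more product.

1. Prepare three capped vials per time point, all filled to the same level, and remove them from 98 °C at 0, 4, 12, 24, 36 and 48 hours.
2. Extend the palmatine calibration to 0.99 × 50 + 3, or about 53 mg/L.
3. Plot net yield as (palmatine − 3)/49.5, using mg/L. Your present point is about 20%.
4. Keep going until successive late points agree within replicate error. Only the shortfall at that stage belongs in the paper as loss.

Monitor m/z 354 for dihydro species too. Their role is inferred, but palmatine rising by more than tetrahydropalmatine falls over a late interval would support a reservoir of intermediates.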